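An entomologist who finds malaria cysts in a mosquito's gut expects the insect to become infectious. The parasites must still reach its salivary glands, however, and at high temperatures most infections may never get there, even with more time.

A biochemist can similarly overcount DNA loaded into the ring protein cohesin, because an incomplete assembly withstands the usual cold washes just as the finished one does. Both have treated a milestone as the destination.

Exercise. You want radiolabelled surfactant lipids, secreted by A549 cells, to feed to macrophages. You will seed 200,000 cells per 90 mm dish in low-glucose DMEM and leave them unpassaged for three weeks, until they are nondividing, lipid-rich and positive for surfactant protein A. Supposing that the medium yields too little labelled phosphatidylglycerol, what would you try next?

Solution. The cultures were approved on milestones, which correspond to the cysts and the wash-resistant DNA. Synthesis and export, like reaching the glands or completing cohesin loading, remain unproven. Trusting the markers, you might blame the extraction or wait even longer.

Try younger cultures. It is a particular fact of this system that apparent late maturation accompanies metabolic failure, with phosphatidylglycerol synthesis nearly absent by day 25. Lipid secretion per unit protein peaks at about day 7. Label serum-free with 0.5 µCi/mL carbon-14 acetate for 48 hours, collect on days 4 and 7, and compare phosphatidylglycerol by thin-layer chromatography. Young dishes hold fewer cells, so pool several if necessary, and check viability to avoid collecting membrane debris.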